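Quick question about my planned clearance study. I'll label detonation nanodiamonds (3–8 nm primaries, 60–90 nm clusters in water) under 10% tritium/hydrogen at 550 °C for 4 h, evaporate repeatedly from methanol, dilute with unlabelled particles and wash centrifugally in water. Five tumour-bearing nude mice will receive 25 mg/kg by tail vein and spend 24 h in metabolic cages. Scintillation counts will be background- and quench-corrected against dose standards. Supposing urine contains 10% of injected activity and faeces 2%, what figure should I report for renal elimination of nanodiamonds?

Scintillation counting measures tritium in any chemical form, so the urinary 10% represents nanodiamonds only if the label stayed attached and the particles could reach the urine.

Size argues against the second condition. Glomerular filtration falls steeply above roughly 6–8 nm, and clusters of 60–90 nm should go mainly to the liver and spleen. The smallest primaries might pass, but detonation clusters are tightly bound, centrifugal washing tends to discard free primaries, and plasma proteins enlarge those remaining. A tenth of the dose becoming filterable within a day is unlikely.

Label release is more plausible. Treatment at 550 °C creates stable carbon–tritium bonds, but can also leave tritium in exchangeable groups, adsorbed species and less stable surface carbon. Methanol and water remove the readily accessible portion, without establishing that material inside the clusters will stay put for 24 hours in vivo. Small labelled fragments could be excreted quickly, so release of about a tenth of the label would suffice. Tritiated water would require several times more release, since it mixes with body water and only part reaches the urine in a day. That is a demanding amount after these washes, so water exchange alone should not be assumed either. Quench correction and dose standards distinguish none of these forms.

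No figure for renal elimination of nanodiamonds can be reported from these counts. The supported statement is that 10% of injected tritium was recovered in urine and 2% in faeces over 24 hours. The urinary activity is most likely largely free of particles, with true particle elimination much lower and possibly near zero. Obtaining that figure requires distilling urine to measure tritiated water and passing it through a roughly 3 kDa ultrafilter, alongside blank urine spiked with the dose to check recovery. The dose should also be tested for label release in serum at 37 °C. Only activity shown to be particle-bound should count as renal elimination.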